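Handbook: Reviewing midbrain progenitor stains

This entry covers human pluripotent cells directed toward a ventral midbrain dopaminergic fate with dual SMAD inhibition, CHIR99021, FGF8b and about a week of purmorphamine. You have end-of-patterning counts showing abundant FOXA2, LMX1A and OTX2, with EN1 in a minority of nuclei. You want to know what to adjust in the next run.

Such counts can arise when purmorphamine stops after the broad markers appear but before midbrain identity is complete. EN1 may still benefit from Hedgehog stimulation even though FOXA2 is everywhere.

1. Compare your usual withdrawal with 2 µM purmorphamine from day 1 through the end of patterning. Adjusting only WNT and FGF8 leaves this cause untested.
2. Match all other conditions, especially harvest day, because EN1 also climbs with time.
3. Run at least three differentiations. Support for extension is narrow, and the gain may depend on your line and recipe.
4. Score EN1/LMX1A double-positive cells as a fraction of all nuclei. FOXA2, LMX1A and OTX2 percentages can stay level through a large EN1 gain, and transcripts do not count cells.
5. Keep the schedule that reliably scores best without losing FOXA2 or OTX2, since both remain necessary.
6. Verify OTX2 co-expression and low GBX2 and KROX20, because EN1 also labels anterior hindbrain.
7. Stain mature TH-positive neurons for EN1 and FOXA2 to confirm that the identity lasts.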